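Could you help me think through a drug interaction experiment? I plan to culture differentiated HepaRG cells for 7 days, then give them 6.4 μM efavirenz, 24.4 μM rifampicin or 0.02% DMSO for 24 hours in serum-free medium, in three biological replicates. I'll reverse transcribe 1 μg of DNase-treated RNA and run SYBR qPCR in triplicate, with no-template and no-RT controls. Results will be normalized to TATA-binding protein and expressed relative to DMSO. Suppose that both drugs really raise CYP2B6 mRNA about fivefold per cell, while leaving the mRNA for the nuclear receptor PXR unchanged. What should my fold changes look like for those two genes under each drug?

Let's start with what we actually calculate: target mRNA divided by TBP mRNA in treated cells, over the same ratio in DMSO. Differences in cell number and overall cDNA yield cancel, so our result is the true change in the target divided by any change in TBP.

That makes TBP the first thing to question. If a drug doubled it, we would read CYP2B6 as 2.5-fold and PXR as falsely halved. But these drugs act mainly through PXR and CAR, which induce a fairly selective set of metabolism and transport genes. TBP is a general transcription factor and is not a recognized target of either. Broad toxicity could disturb it, but these are ordinary induction concentrations, and 24 hours should be well tolerated. Even a 20% rise would leave us with about 4.2 and 0.83, and the same interpretation. Since we load equal RNA, we can also see whether raw TBP Cq values stay within roughly half a cycle across treatments.

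Next, we might wonder about the medium. Removing serum, along with any high DMSO used to maintain differentiation, can shift basal CYP expression in HepaRG cells. However, all three groups go through the same switch, and our fivefold induction is defined against that baseline. Differentiated HepaRG cells should also retain enough CYP2B6 for us to measure the control reliably.

So we should see CYP2B6 at about fivefold and PXR at about onefold with both efavirenz and rifampicin. With amplification efficiencies near 100%, that means a ΔΔCq of about −2.3 for CYP2B6 and about zero for PXR. As a rough guide, values of four to six and 0.8 to 1.2 would be ordinary scatter. A flat PXR result fits the induction perfectly well, because a ligand activates existing receptor protein without needing to raise its mRNA.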